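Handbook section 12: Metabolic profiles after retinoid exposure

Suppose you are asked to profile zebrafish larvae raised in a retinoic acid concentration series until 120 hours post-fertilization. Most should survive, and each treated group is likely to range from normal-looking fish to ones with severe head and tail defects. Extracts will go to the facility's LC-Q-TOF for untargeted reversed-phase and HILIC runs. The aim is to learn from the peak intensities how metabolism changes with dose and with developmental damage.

Larvae given the same dose will not look alike, and the severely deformed ones will differ metabolically too. The customary pool of ten blends them. It may also add no coverage, because one larva can give roughly as many quality-filtered features.

1. **Compare sample sizes first, since coverage results vary between labs.** Run about five individuals and five pools of ten from one clutch at 120 hours. Include blanks, repeat injections and dilutions of both types. Examine passing features, precision and your required metabolites.
2. **Expose embryos in separate wells, with sibling controls.** Score morphology and hatching alongside survival, because low mortality can hide widespread failure to hatch.
3. **Freeze 8–12 survivors per condition in their own tubes.** Include normal and abnormal fish, so that profiles can be traced to scores. Collect more if step 1 calls for pools.
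4. **Extract uniformly, so intensities are comparable.** Freeze-dry, bead-mill in 500 µL of 80% isopropanol, and centrifuge. Inject 20 µL on reversed-phase and 4 µL on HILIC.
5. **Add quality controls to each batch.** Blanks reveal background, pooled reference aliquots diluted to one larva equivalent reveal precision, and a 50–200% reference series shows whether signal follows amount.
6. **Filter out unreliable features.** Require a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and at least 80% detection in both dilution and biological samples.
7. **Normalize twice.** Divide by the batch's reference median to adjust for the run, then by the same-clutch control median to adjust for the clutch.
8. **Color a principal component plot by phenotype.** This shows whether severe defects drive an apparent dose effect.

Where step 1 shows that individuals retain your metabolites with acceptable variation, make each replicate one scored larva. Where they are missing or too noisy, use the smallest adequate pool within each defect grade.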